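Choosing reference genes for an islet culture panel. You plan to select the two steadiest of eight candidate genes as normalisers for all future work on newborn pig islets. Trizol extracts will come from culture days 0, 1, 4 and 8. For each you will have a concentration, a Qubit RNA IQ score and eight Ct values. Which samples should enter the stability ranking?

Each Ct reflects both how much transcript the cells held and how much survived in amplifiable form. In neonatal pig islets, RNA from days 0 and 1 is usually heavily degraded, yet its IQ can look acceptable. Limited evidence indicates that such extracts amplify late or cannot be quantified. A steady gene could therefore rank as unstable, and every later experiment would inherit the wrong choice.

1. Before making cDNA, obtain an RNA integrity number (RIN) for every extract on a Bioanalyzer, regardless of IQ. Without one, try a TapeStation or examine the 28S and 18S bands on a denaturing gel.
2. Using equal RNA input, plot the candidates' raw Ct values against RIN. Put the cut-off where Ct begins climbing as RIN falls.
3. Remove extracts below it, and confirm that the remaining days have similar integrity.

Rank the genes on those samples only. If both early days fail, use days 4 and 8 and record that the chosen pair has been assessed for that period alone.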